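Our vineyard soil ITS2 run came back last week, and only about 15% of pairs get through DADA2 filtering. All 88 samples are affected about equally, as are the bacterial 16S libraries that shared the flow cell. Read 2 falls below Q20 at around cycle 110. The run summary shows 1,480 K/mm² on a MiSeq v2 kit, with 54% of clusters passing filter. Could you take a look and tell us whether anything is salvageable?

The run was almost certainly overclustered, but the forward reads may well be salvageable. A v2 kit is happier around 700 to 900 K/mm² with amplicons, and the affected 16S libraries support a run problem.

Check read 1 quality and, if it holds, run DADA2 on that alone. Remove primers and read-through, truncate where quality drops, perhaps at 180 to 200 bases, and use maxEE 2. You will lose some species resolution. Check your controls for misassigned reads, since index quality suffers too.

If read 1 is also poor, or you need full ITS2, resequence the existing pool. Requantify by qPCR, check fragment size, remove any adapter dimers, and load about 40% less with 15 to 20% PhiX. If a facility loaded it, ask them to cover the rerun.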